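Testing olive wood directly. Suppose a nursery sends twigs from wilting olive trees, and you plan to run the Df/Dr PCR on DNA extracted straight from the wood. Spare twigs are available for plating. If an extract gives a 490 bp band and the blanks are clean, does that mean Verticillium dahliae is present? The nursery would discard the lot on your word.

Read that band as provisional. With pure-culture DNA, Gibellulopsis nigrescens can produce one of identical size. The finding comes from a single laboratory and its cause is unresolved, so in wood extracts it is a risk to check.

1. Repeat the PCR beside authenticated G. nigrescens DNA, V. dahliae DNA and blanks. Clean blanks alone say nothing about how another fungus behaves in your assay.
2. Plate the spare twigs and purify candidate colonies. Wood can hold several fungi, whose mixed ITS products would spoil a direct Sanger read.
3. Amplify ITS from the cultures with ITS1/ITS4 and sequence it, even if the G. nigrescens lane is empty. The nursery will act on this name, and morphology plus band size can mislead.
4. Align the reads with trusted references, trim to equal length and root a tree on G. nigrescens NR_149327. This distinguishes the genera without relying on a top BLAST hit, which can carry the wrong species name.

Report V. dahliae as confirmed if the tree supports it. Otherwise, report an unconfirmed PCR signal and request more material.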